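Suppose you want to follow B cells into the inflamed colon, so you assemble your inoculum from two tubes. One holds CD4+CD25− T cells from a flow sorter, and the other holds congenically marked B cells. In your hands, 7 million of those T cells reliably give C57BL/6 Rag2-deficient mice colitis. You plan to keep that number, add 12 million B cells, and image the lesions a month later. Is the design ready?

You may have no lesions to image. Your CD25 gate lets through Foxp3+ cells that lack CD25, and about 1% of the CD4 population is enough to matter. Combine those with roughly 6 million conventional CD4 cells and 10 million B cells, and regulatory T cells can be rebuilt, partly by conversion. Your T cells caused disease alone because converted cells need B cells to accumulate. Your second tube supplies them.

This is also why 40 million CD25-depleted splenocytes can leave a mouse healthy when 20 million, in identical proportions, are often lethal. The absolute number of conventional cells matters.

So stain the final mixture for CD4, CD25, Foxp3 and CD19, and multiply each fraction by the viable count. Since you need the B cells, bring the T cells down to about 3 million. Pilot both mixtures beside your established transfer, measure Foxp3+ cells among blood CD4 cells on days 14 and 28, and score colons on day 28. These numbers rest on limited evidence, and your colony's threshold may differ.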